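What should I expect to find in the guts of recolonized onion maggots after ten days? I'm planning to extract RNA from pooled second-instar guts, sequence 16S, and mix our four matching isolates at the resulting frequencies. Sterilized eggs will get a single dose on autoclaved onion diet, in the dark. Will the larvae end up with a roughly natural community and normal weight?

That depends partly on what your frequencies are frequencies of. You're measuring a pool of material to which individuals contribute unequally, and then adding individuals as if they had contributed alike. Any reconstruction made that way gets too many of the heavy contributors.

Here the material is rRNA, whose amount per cell depends on the taxon and how it is growing. The top genus can look overwhelming while other major members look rare, and sometimes a different genus comes out on top.

You might hope that the gut would sort this out, but in onion maggots the inoculated proportions can persist. So you could find a lopsided community, larvae roughly a third lighter than normal, and survival lower than with no bacteria. It would be easy to blame the isolates, although the very same strains can support normal growth in DNA-based ratios. The evidence is narrow and other labs' results are mixed, so you'll need to find out in your own colony.

Start from DNA instead. Bead-beat replicate gut pools, sequence V3–V4, and divide each isolate's mean abundance by the total for your four. With so few members, this may push the leader well beyond its surveyed range, in which case add more. Mix from equal viable densities in nutrient-free buffer, and rear natural-community and germ-free dishes alongside. On day ten, compare survival and weight, and plate survivors' guts to see which proportions they actually carry.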